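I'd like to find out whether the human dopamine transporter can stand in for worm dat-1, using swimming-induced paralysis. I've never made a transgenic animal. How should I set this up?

Express human DAT (SLC6A3) from the dat-1 promoter in dat-1(ok157) mutants, available from the Caenorhabditis Genetics Center. Extrachromosomal arrays are the easiest first transgenics and are enough to test rescue.

- Clone the cDNA, ideally codon-optimized with synthetic introns, between about 700 to 800 bp of dat-1 promoter and the unc-54 3′ UTR. Build a worm dat-1 version as your positive control.
- Inject 20 to 30 young adults with 10 to 20 ng/µl construct, a fluorescent marker and carrier DNA to 100 ng/µl total. Avoid rol-6, which disrupts swimming. Injection takes weeks to learn, so consider a service or neighbouring lab.
- Single fluorescent F1s and keep three lines that transmit to the F2.
- Place about ten well-fed L4s in 40 µl of water and count those paralysed at ten minutes. Don't use M9, which suppresses the phenotype. Score at least 50 per line on each of three days, blind, alongside N2 and nonfluorescent siblings.

Most N2 should keep swimming while most mutants stop, so establish that difference before injecting. Rescue means fluorescent animals swim more than their siblings.

If only the worm gene rescues, check expression and trafficking with GFP-tagged human DAT. If neither does, suspect the promoter construct or dose. For comparing patient variants later, move to a CRISPR replacement at dat-1, which gives consistent dosage.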